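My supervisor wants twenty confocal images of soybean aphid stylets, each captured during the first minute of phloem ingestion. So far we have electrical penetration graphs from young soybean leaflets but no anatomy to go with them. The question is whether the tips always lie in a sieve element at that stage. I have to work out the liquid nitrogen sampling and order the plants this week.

What I need first is a holder that flips. Dousing the aphid itself tends to throw it off, stylets and all, leaving nothing to mark the cell. With the aphid hanging below, I can pour on the upper surface and freeze it from behind the blade. The gold wire must be anchored on the holder so that turning does not tug it, and the trace must run right up to the pour.

Next comes the order. Retention of one third to one half puts me at 40 to 60 freezes before any dissection mishaps, so I will grow plants for 70. Shielding is supported by hands-on experience with thin melon leaves and its benefit is unmeasured, so an early soybean pilot will settle the final number.

Powdered dry ice must be ready to go on immediately. Each leaflet then needs 95% ethanol for at least two days at −78.5 °C and one at −20 °C, followed by slow warming. A missing body is no reason to discard it, since stylets often remain. I will dissect down through the xylem before cutting out about 50 mm², and label any cell I cannot identify as uncertain.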